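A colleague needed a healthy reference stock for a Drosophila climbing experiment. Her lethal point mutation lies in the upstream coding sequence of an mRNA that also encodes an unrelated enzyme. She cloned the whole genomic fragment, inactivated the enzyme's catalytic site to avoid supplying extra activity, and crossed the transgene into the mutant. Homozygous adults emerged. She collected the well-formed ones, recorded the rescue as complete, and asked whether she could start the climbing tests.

Rebuild the transgene with both coding sequences intact and in their natural arrangement, keeping the promoter that already rescues. The present design assumes that the mutant chromosome makes the enzyme normally. Yet a point mutation can affect the stability or translation of the shared message and deplete both proteins, even when their jobs are unrelated. An inactive enzyme cannot fill that gap. Because survival may need less enzyme than movement does, these flies could set a low baseline that hides impairment in her experimental groups.

Whether her allele does this is still unknown. She should run replicated enzyme westerns on wild type, mutants and rescued mutants before the lethal stage, dividing each signal by its loading control and then by the wild-type ratio. The inactive enzyme may also give a band, so the unrescued mutants are essential.

She should also score every emerging adult, since picking well-formed flies conceals incomplete rescue. Her dosage concern can be tested with zero, one and two copies in wild type, using matched insertion-site controls. Finally, the new stock should climb like background-matched wild type.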